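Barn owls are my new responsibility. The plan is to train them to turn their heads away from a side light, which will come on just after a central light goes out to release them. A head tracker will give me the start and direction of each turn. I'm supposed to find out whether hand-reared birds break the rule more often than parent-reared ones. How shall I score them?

Macaques given a similar head start fall below chance on eye movements about 100 ms after the cue, then recover. If owls have any such phase, raw totals would penalise whichever birds turn sooner.

I can't import that timing, especially as labs disagree in their results. I'll plot accuracy against turn onset minus side-light onset, keeping even the quickest turns. If it is still climbing at the end, I'll try a longer response window, extending past 300 ms. I'll count lapses only where each rearing group's curve has gone flat.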